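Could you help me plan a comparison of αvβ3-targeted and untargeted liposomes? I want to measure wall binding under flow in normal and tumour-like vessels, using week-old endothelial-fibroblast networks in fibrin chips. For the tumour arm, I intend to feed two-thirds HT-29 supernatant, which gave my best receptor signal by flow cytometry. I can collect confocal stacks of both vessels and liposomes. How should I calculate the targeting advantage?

Change the feeding first, because your calculation assumes that liposomes reach the vessel walls. Two-thirds supernatant raises the receptor but often detaches the culture, and even half makes perfusion unreliable. Failed delivery could then look like failed targeting.

1. Start at one-third from 48 hours, accepting somewhat less receptor. Remove added VEGF and FGF from both arms at 24 hours, as that timing underpins this dose. Keep other supplements at normal final levels.
2. Pilot retaining both factors as well, in normal and tumour arms, since some groups perfuse unconditioned vessels without withdrawal.
3. Include a weaker dose and matched cell-free medium. Support for one-third is qualitative and limited to one line, so settle on whichever condition alters vessel shape while dependably carrying flow.
4. Verify each chip with 70 kDa dextran on day seven, and report failures by arm.
5. After identical exposure and washout, divide background-corrected wall fluorescence by perfused wall area, adjusting for liposome brightness. Compare the targeted-to-untargeted ratio between arms, treating chips as replicates.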